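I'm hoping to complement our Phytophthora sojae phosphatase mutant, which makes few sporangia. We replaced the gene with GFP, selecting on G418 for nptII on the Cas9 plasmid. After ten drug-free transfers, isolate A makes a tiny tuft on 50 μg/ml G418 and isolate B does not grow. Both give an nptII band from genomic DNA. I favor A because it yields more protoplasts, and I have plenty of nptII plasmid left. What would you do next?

I would work with B. The tuft suggests that A has only partly silenced nptII, so it could fill your plates with colonies that received nothing. B's genomic band is no obstacle, because a completely silent copy need not suppress a fresh one or reactivate under selection.

First, repeat B's drug test beside wild type and a resistant line. Confirm by RT-PCR that its nptII transcript is undetectable, with actin and the resistant line as controls.

Next, regenerate B's protoplasts without plasmid. You need healthy regeneration on drug-free medium and no colonies on G418. Experience with this approach is confined to very few recipients in one strain, so do not skip this check. If anything grows, subculture longer and retest, or move to oxathiapiprolin selection.

Once B passes, transform it with fresh nptII plasmid and a complementing construct carrying synonymous changes at the old guide sites, since Cas9 and the guide may linger. Select at 50 μg/ml, isolate single zoospores, and genotype. Compare phosphatase transcript with wild type at its normal stage of expression before counting sporangia.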